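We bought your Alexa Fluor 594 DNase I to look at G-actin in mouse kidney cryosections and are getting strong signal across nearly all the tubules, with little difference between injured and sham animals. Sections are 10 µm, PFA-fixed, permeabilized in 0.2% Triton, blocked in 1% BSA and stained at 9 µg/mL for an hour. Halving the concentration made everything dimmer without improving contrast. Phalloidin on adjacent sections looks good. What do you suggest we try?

Much of that signal is probably real, since tubules contain abundant G-actin and injury may redistribute actin without greatly changing average intensity. Kidney autofluorescence and nonspecific binding could also hide a difference. We suggest trying these in order:

- Image an unstained section at identical settings. If tubules are bright, try 0.1% Sudan Black B in 70% ethanol, checking that your staining tolerates it.
- Pretreat with excess unlabeled DNase I. If signal above autofluorescence persists, block with 3 to 5% BSA and wash longer.
- Check for overlap with TOM20. Even blockable signal may not be G-actin, since DNase I can also bind filament pointed ends and mitochondria, which tubules have in abundance.
- Co-stain at 9 µg/mL with far-red phalloidin and compare DNase I/phalloidin ratios per tubule, excluding nuclei and casts. KIM-1 helps identify injured proximal tubules.

If the ratios still match, or the stain follows mitochondria, compare soluble and pelleted actin from fresh tissue by western blot.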